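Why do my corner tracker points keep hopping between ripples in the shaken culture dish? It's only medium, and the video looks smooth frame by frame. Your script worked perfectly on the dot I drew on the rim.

Your ink dot keeps its appearance, but ripples look alike and change shape, so a small tracking window can match the wrong one, however smooth the video looks.

Try a much larger window, about 129 × 129 pixels for 512 × 512 footage, to pool many ripples, and one pyramid level to keep the search nearby. Loosen the forward-backward error limit to about 8 pixels, since a strict one can reject most water tracks. This runs slower and averages away fine motion. These are starting values, so overlay the tracks on a short clip to check, keeping the rim outside the windows. Keep the old settings for the dot.

Even a perfectly tracked ripple gives the wave's motion rather than the liquid's. If you want the flow, add tracers to a spare dish with the same volume and shaker settings. A light sprinkle of ground pepper works for the surface, while roughly neutrally buoyant polystyrene beads are better for flow below it. Use diffuse light and a contrasting background, with a short exposure and a frame rate high enough that particles move much less than their spacing between frames. Subtract the rim dot's position to get motion relative to the dish. For mixing time alone, a drop of dye is easier.

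If you only want the waves' frequency, measure brightness in a small patch that moves with the dish and take its spectrum. Expect a peak at the shaking frequency, often with harmonics.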